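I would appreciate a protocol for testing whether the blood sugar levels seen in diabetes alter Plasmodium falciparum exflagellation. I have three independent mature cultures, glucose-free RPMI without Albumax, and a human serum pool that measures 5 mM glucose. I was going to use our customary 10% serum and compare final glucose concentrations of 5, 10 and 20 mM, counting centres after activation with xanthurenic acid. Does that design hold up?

Exflagellation counts respond to all the glucose present, including the roughly 0.5 mM that 10% serum supplies. Because the response is half-maximal near 0.1 mM and saturates near 0.3 mM, that contribution ruins an arm meant to lack glucose. In that case you would lower serum to about 0.1%, retaining a little because serum-free counts are unreliable.

Your lowest condition is 5 mM, so no arm depends on glucose being absent. Go ahead with 10% serum and include its share in your totals.

1. Make one batch of buffered RPMI with 10% serum and divide it into three. Add 4.5, 9.5 and 19.5 mM glucose to reach your targets, keeping volumes and pH equal.
2. Prepare an osmotic control by adding 15 mM mannitol to some of the 5 mM medium.
3. Split each culture into equal aliquots. Wash each three times in its assigned medium at 37°C, working quickly and timing the washes alike.
4. Activate at room temperature in the same medium containing 100 µM xanthurenic acid. Stagger the tubes to allow time for reading them.
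5. At 20 minutes, count exflagellation centres over a fixed area at matched cell density, with the labels concealed. Cells that have merely rounded up do not count.
6. Divide each result by the 5 mM result from the same culture. Repeat with the other cultures in a different tube order, and report the ratios with their uncertainty, treating cultures as the replicates.

All three concentrations are well above the amount needed to fuel exflagellation, so similar counts would be unsurprising. You could read them as showing no detectable effect of brief exposure across this range. If the 20 mM arm changes, see whether the mannitol control changes too before crediting glucose itself. This design does not address gametocytes that develop for days in high glucose.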